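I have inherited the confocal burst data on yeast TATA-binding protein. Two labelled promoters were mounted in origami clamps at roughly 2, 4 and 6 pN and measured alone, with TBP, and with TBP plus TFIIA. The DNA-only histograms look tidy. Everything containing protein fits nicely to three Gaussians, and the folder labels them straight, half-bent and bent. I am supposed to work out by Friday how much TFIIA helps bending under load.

Before I accept "half-bent", I need both promoters as free duplexes, alone and with each protein mixture, under identical buffer, concentrations and burst filters. Nothing in this folder could expose a signal that takes protein and origami together to produce. A nice fit certainly cannot. I also want cut-spring clamps, to separate carrier from tension.

Suppose the middle density is missing from the duplexes but sits in every origami sample with protein, even the slack ones. Then I will call it background. I will estimate its area from normalised histograms with widely spaced outer peaks and hold that value in all protein fits, so it cannot swallow bent molecules. DNA-only samples get one Gaussian. My bent fraction will be A_bent/(A_bent + A_unbent).

The duplexes must tell me where each bent peak lies, since a real one can have middling FRET. If they show the extra population too, or it tracks force or TFIIA, I will let it float and look into dyes, intermediates and fast exchange.

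Finally, I will examine residuals, repeat with smaller and larger fixed areas, and report whether the TFIIA effect holds, alongside the controls.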